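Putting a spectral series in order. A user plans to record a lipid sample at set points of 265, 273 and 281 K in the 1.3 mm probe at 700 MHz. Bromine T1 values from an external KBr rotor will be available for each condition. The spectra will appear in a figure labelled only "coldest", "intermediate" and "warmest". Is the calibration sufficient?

Yes, it is. In this setup, KBr T1 and shift temperatures can differ by about 10 K, and their spans can differ substantially. That matters when extracting slopes or activation energies, and since results vary between labs, such work calls for checking both on your own probe. This figure, however, uses only the order of the runs. An offset or stretched scale leaves that order unchanged, so one thermometer is enough. Equilibrate at each setting, measure T1 as usual, and label the spectra from the longest T1, which is coldest, to the shortest.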